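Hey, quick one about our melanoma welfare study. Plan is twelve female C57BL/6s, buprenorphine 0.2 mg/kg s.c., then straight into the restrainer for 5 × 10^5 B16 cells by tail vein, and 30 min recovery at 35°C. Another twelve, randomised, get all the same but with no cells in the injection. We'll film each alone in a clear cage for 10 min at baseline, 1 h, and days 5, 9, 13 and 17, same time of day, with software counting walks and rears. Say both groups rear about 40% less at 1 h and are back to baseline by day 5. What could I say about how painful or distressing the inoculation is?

Rearing reflects drug effects and exploration as well as pain. Buprenorphine at that dose is strongly active at 1 h, and in C57BL/6s it tends to increase walking and can suppress rearing, plausibly by as much as you describe, while also masking pain. Both groups get the drug, restraint, needle and warming, so those effects are inseparable.

You could say that the cells added no detectable early effect under buprenorphine, and that rearing recovered by day 5. You couldn't say how painful or distressing the inoculation was. For that, add buprenorphine-only and saline-only groups without restraint or tail injection, plus an inoculated group given saline instead of buprenorphine, all warmed and filmed alike.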